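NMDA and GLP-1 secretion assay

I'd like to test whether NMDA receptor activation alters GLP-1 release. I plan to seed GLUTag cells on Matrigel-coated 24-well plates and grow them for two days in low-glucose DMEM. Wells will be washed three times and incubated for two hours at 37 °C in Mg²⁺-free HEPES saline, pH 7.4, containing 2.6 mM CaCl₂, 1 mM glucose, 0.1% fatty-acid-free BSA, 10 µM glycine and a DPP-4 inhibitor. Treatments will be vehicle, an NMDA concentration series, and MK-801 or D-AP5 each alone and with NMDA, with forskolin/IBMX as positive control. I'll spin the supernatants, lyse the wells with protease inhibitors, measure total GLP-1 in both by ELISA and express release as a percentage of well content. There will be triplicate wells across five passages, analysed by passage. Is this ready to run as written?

My first question is whether anything besides NMDA could move GLP-1 out of these cells. GLUTag cells have glycine receptors that can depolarise them, so the co-agonist deserves a look. However, 10 µM is low for those chloride channels while being enough to support NMDA receptors, and it is present in every well. Any contribution should sit in the vehicle baseline. Omitting magnesium may also raise basal release, but it sensibly relieves channel block, and 1 mM glucose should leave room for stimulation.

Glutamate left over from the medium, or released by the cells, could activate the receptors before NMDA does. Three washes should deal with carryover, and the antagonist-alone wells would expose ongoing activation. MK-801 can affect other channels, but D-AP5 blocks by a different mechanism, so agreement between them would be persuasive.

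Could the peptide escape through injury instead? Two hours of NMDA without magnesium can damage neurons, and antagonists would prevent that too. These tumour-derived endocrine cells are unlikely to carry a comparable receptor load, though, and spinning removes detached cells that would otherwise inflate the supernatant signal. I do not see enough reason to expect substantial leakage.

Once released, GLP-1 could be cleaved or lost on plastic. The DPP-4 inhibitor limits cleavage, the total assay recognises the clipped form anyway, and BSA reduces adsorption. The peptide remaining in the cells is protected by protease inhibitors and measured too, so supernatant plus lysate provides a denominator that accounts for differing cell numbers. Any precursor recognised in the lysate might shift the absolute percentage, but should do so similarly across such short treatments. Forskolin/IBMX will show whether the cells can secrete, making a flat NMDA response informative under these conditions.

I would run this as written. I am fairly confident that the remaining risks are small or visible in the existing controls, and that a concentration-dependent change prevented by both antagonists would support an NMDA receptor effect.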